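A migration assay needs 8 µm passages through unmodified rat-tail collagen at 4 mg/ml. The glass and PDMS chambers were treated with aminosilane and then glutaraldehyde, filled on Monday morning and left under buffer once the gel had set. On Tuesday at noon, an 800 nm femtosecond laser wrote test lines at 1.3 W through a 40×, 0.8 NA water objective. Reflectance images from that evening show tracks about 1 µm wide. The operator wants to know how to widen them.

The usual approach is to raise the dose, and its flaw is that dose governs how a lumen opens without ensuring that the gel can hold it. That matters in freshly set collagen, where channels close as their bubbles collapse. This gel had been hydrated for about a day before writing, so the usual approach is right. The steps follow from how a line forms.

1. The beam deposits energy as it travels. At power P and speed v, each unit of length receives P/v, so with fixed optics the dose is proportional to P/v. Halving the speed doubles the dose.

2. A low dose alters only the material near the focus, leaving a track of about a micrometre or less. Above a threshold, an expanding bubble pushes the collagen aside and leaves a lumen of roughly 8–10 µm. These thin tracks therefore point to too little dose. Hold the power at 1.3 W and write progressively slower lines until cavitation appears. Use 2 × 10⁵ J/cm² only as a rough guide, since the threshold depends on the system.

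3. Light reaches a deep focus less effectively, so horizontal channels narrow with depth. Repeat the speed series at every working depth in day-old gel.

4. A channel that still holds gas shows the size of its bubble. Wait for the gas to clear, which can take two hours, and then measure cross-sections by confocal reflectance.

5. Width determines how cells enter. Narrow passages hinder them, while 12 µm passages admit several together. Choose the speed giving about 8 µm at each depth and write the assay pattern, tuning later for the cell type.

6. An open cross-section does not establish an open length. Once the new bubbles have gone, perfuse roughly 0.5 µm fluorescent beads. Do this before seeding, because cells block bead flow.

The casting schedule can stay as it is.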